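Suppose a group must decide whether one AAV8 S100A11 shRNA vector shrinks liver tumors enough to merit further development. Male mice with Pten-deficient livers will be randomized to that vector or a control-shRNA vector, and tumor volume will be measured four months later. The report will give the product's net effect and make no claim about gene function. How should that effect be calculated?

Most people would subtract the group means. Write the control mean as B and the treated mean as B + T, where T includes everything the hairpin changes. Their difference estimates T.

Trouble arises when T is assigned to S100A11. A month of this treatment also lowers S100A10 protein, unseen by qPCR, so that claim needs liver blots and a local check of S100A10's effects, which vary between labs.

Here the report concerns the product, and any consequence of S100A10 loss properly belongs within T. Report the difference from control with its confidence interval.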